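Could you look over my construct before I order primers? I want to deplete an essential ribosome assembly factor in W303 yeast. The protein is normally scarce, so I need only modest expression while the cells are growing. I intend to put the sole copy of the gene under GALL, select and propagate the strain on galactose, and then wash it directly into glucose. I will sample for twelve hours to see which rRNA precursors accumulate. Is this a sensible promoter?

Yes, GALL suits this job. It causes trouble when a gene must stay silent during growth in raffinose, where it leaks more than full-length GAL1 despite its roughly 50-fold lower induced output. That kind of experiment calls for a single copy of GAL1.

Your cells go straight from galactose to glucose, and GALL is tight in glucose. Its low output in galactose is also what you want for a scarce protein, so moving to GAL1 would only give you a larger excess to clear.

Confirm the integration, and check that the strain grows well on galactose. Take a starting sample from a log-phase culture, wash the remaining cells into glucose, and dilute as needed to keep them in log phase. Follow the assembly factor by immunoblot alongside your RNA samples, because existing protein must decay or be diluted after transcription stops. Put the parental strain through the same shift so that you can separate the effects of depletion from those of changing sugar. Go ahead and order the GALL primers.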